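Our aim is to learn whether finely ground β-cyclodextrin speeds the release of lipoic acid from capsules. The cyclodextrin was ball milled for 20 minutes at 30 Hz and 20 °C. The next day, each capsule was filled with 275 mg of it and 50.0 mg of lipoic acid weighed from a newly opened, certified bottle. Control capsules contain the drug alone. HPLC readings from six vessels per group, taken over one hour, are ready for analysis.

Release will be expressed against the weighed 50.0 mg dose. Nominal content becomes doubtful when a fragile, low-melting drug goes through the mill, where impacts can degrade it despite cooling. Here only the carrier was milled. The lipoic acid went straight from its bottle into the capsules, so no correction for processing loss is needed.

1. Peak areas will be converted to concentrations using the calibration curve.
2. Cumulative dissolved mass will be calculated as concentration times the current vessel volume, plus the drug removed in earlier samples.
3. That mass will be divided by 50.0 mg and multiplied by 100.
4. Means and standard deviations will be plotted against time for both groups.
5. The primary comparison will be the difference in percentage dissolved at 15 minutes, with a 95% confidence interval and the vessel as the unit of analysis.

A curve ending below 100% will be read as incomplete release, subject to the routine mass balance. Faster release will be attributed to the added carrier, without claiming a solid inclusion complex.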